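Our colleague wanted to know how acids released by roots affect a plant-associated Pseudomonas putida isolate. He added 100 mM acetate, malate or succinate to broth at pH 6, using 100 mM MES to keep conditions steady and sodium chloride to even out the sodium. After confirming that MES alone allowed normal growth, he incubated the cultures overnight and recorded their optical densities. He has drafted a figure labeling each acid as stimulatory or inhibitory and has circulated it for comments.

Every acid was measured at a single, high buffer concentration. The labels are therefore provisional, because a buffer that is innocuous alone can amplify inhibition or change an effect's direction. The limited evidence concerns phosphate, and MES needs the same check.

He should repeat each acid and an acid-free control with 0, 10, 50 and 100 mM MES, using three independent cultures and logging starting and final pH. After blank subtraction, he should divide each density by the control sharing its MES level, and test for an acid-by-buffer interaction in the densities.

The added salt should move into separate controls matching each acid's ionic strength, calculated as half the sum of each ion's molarity times its squared charge. Evening out sodium leaves malate and succinate at higher ionic strength than acetate and may itself suppress growth.

A label can stay if it holds at the lowest MES level that controls pH within 0.2–0.3 units and at adjacent levels. Otherwise, the figure should show every level with its final pH.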